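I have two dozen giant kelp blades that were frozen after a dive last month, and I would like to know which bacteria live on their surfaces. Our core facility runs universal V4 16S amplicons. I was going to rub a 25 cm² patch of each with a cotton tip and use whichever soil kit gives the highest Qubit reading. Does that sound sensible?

Rubbing spills host chloroplast DNA, and bead-beating kits can compound that. Soak thawed pieces instead in sterile phosphate-buffered saline with 1% BFR Peroxyvir detergent–enzyme mix, shaking at 180 rpm for two hours at 25 °C. Discard whatever settles after 15 minutes at 300 × g, then extract what pellets after 10 minutes at 10,000 × g. Begin with the bead-free QIAamp Fast DNA Stool kit. Kelp inhibitors matter more than Qubit readings, so judge extracts by undiluted amplification. Your species may behave differently, so sequence three replicate pieces and a blank first.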